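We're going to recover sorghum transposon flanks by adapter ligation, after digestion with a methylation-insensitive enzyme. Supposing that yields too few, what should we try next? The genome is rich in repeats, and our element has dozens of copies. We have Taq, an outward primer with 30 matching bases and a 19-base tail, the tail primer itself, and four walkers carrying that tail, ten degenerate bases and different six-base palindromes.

Most people would blame methylated restriction sites, but your enzyme ignores methylation, so I wouldn't pursue that.

Look instead at your other primers. They seem too indiscriminate for such a genome, yet they allow a scheme in which signal depends on one inefficient step and noise on two in succession. Making such a step rare costs the signal something, but costs the noise far more.

Here the step is walker priming, probably inefficient because each walker is divided among about a million sequences. A strand begun in your transposon needs one walker to acquire its second tail, whereas unrelated DNA must get both tails from walkers. If you judged by the number of possible binding sites, you would reject a promising method. In maize, this scheme gives discrete bands that are true junctions, provided that the walker has only a few cycles in which to bind. That rests on one transposon family, so in sorghum it is an expectation to test.

Try each walker separately at 0.3–0.5 µM, with 0.2 µM specific primer and 30–40 ng DNA. Run about 20 cycles annealing and extending at 72°C, then just one to three annealing at 55–65°C. Dilute 25-fold into 0.4 µM tail primer and run about 26 two-step cycles at 70–72°C. Carry single-primer controls through both rounds. If only the pair gives bands, clone them as likely junctions and look for transposon sequence beyond the primer. If the walker gives bands unaided, cut the permissive cycles first.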